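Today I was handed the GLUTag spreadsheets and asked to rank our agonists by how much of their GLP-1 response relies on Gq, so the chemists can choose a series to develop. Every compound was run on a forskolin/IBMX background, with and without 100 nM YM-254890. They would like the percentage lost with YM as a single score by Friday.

I can't use that score, because YM reduces forskolin/IBMX-stimulated release by itself, even at this dose. A compound that bypasses Gq would still earn points. I'll request a rerun with 300 nM of the phorbol ester PMA, whose response YM spares. After checking that PMA-only wells agree with and without YM, and that the compounds remain active, I'll calculate 100 × (PMA plus compound / PMA only − 1) separately under vehicle and YM. The ranking should reflect how much each effect shrinks. Until then, any choice of series is provisional.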